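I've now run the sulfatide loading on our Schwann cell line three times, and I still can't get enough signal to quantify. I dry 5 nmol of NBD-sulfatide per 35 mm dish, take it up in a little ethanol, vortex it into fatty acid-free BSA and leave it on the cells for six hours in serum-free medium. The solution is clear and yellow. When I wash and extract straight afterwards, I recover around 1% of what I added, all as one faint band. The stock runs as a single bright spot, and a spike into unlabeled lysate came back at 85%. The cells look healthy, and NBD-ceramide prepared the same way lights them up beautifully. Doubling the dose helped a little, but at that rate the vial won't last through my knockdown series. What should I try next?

Try FuGENE HD in place of BSA. Your controls point to poor uptake. Unlike ceramide, sulfatide is anionic, so this cationic reagent can deliver it like DNA, potentially raising uptake severalfold.

1. Per 35 mm dish, dissolve 5 nmol of dried NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD and add to the medium for six hours.
2. The gain in Schwann cells is uncertain, so compare uptake and viability with your current mix, equimolar BSA (about 0.33 mg per 5 nmol) and no carrier, keeping solvent below 0.5%. Scale to 12-well plates with 2 nmol in 0.4 mL to save stock.
3. Wash with plain buffer, and confirm by microscopy that label is inside.
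4. Chase for 18 hours and extract the medium too, since products largely leave the cells. If they're faint, chase for 24 to 48.

If uptake stays low, try a 24-hour load or delivery with methyl-beta-cyclodextrin. Your 1% is still about 50 pmol, so spotting the whole extract tightly and using a laser scanner may already make it quantifiable.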